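A brain imager would naturally assume that, if the same neural network layer best matches an auditory region in two groups of listeners, the match is secure. Yet another comparison metric can select another layer, because one metric reweights the network's features and the other takes them as they come.

Likewise, a directed-attention test of whether people favour whole shapes or details can agree well between halves of one sitting, yet poorly with next week's sitting. A passing mental state probably colours both halves.

In each case, the reassuring check preserves something on which the answer depends.

Exercise.

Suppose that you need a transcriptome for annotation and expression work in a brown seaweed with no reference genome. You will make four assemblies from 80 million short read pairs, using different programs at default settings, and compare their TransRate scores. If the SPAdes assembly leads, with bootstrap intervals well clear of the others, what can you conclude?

Solution. The intervals describe resampling under one measure, and omit any uncertainty about the measure itself. The bootstrap samples correspond to the listener groups or session halves, and TransRate to the fixed metric or sitting. The imaging case is closer, since scoring again next week would change nothing.

You can conclude only that TransRate prefers this assembly. In model animals and plants, it rewards correctness and low duplication while tolerating broken genes, so your leader might lack many full-length transcripts. RSEM-EVAL can rank assemblers almost in reverse, following completeness and accepting duplication and misassembly despite a size penalty. Adopting either alone largely selects the winner.

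Findings vary among labs, and for seaweed this is a suspicion to test. Run both scores with the same reads and a 200-base minimum. Separately tabulate complete BUSCOs and proteins nearly covered by one contig, then duplicated BUSCOs and uncovered bases. If the rankings differ, reject plainly fragmented or incomplete assemblies and choose the leanest of those with comparable recovery.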